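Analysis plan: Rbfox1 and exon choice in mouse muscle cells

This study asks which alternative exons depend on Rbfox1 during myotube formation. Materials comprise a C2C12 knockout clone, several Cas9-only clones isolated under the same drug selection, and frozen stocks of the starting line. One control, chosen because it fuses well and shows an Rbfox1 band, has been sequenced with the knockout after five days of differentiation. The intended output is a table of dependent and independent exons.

Rationale. No exon will be called independent until the control's Rbfox1 level has been compared with that of the starting line. A selected clone can remain functional with greatly reduced protein. If inclusion at level x is f(x), our data estimate f(control) − f(0), while the question concerns f(parental) − f(0). A control at one third of parental expression would show a third of a linear effect and possibly none of a threshold effect. Replication cannot expose this. Such reductions are known from one cell line, and their cause and frequency are unsettled.

Step 1. We will differentiate parental cells, all controls and the knockout side by side. Rbfox1 will be quantified on one membrane against parental lysate loaded at 1, 1/2, 1/4, 1/8 and 1/16, with total protein for loading and myosin heavy chain for differentiation. All later interpretation rests on this measurement.

Step 2. Controls near parental expression will be sequenced along with parental cells. A low clone may help flag highly sensitive exons at comparable read depth, but will never be used to exclude targets.

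Step 3. Each event will be scored as included/(included + skipped), averaging the two inclusion junctions, so that transcript abundance is not mistaken for splicing.

Step 4. Several established Rbfox targets will be checked by RT-PCR. A single responder will not validate the other nulls.

Step 5. Rbfox1 will be restored in the knockout at graded doses reaching parental abundance. Where parental cells differ from both sequenced clones, this will distinguish dosage from other clonal changes. Acute depletion in differentiating parental cells will address adaptation and compensation.

Step 6. An unchanged exon will be classed as showing little dependence under these conditions only if the control matches the parent, known targets respond and acute depletion agrees. Where control expression is low or unknown, its entry will read: "No difference was detected between clones, and dependence at normal Rbfox1 levels has not been excluded."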